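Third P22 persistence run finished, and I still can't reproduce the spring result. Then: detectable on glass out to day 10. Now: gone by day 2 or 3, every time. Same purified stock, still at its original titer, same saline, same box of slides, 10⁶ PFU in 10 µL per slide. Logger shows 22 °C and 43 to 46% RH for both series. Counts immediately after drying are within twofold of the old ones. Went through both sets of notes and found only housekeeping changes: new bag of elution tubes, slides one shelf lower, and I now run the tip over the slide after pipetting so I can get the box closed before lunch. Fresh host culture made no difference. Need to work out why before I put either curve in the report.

My best bet is running the tip over the slide. Spreading the same 10⁶ PFU lowers the PFU per mm² actually wetted, and sparser deposits of dried virus become undetectable sooner. That could shorten survival severalfold, though I need to confirm it for P22. The matching counts after drying only show that the initial loss is similar, so they don't clear it.

The same change may matter in a second way: if I'm closing the box earlier, I could be trapping moisture that a logger outside it wouldn't see. Saline residue stays liquid or redissolves at around 75% RH. The lower shelf is a distant third, and the tubes are unlikely because initial recovery is unchanged.

Next run, I'll compare spread and undisturbed 10 µL drops from one dilution, all fully dried and interleaved in the same box, with triplicates on days 0, 1, 2, 3, 7 and 10. I'll measure both footprints first and include undisturbed drops diluted to the spread slides' PFU per mm². If those fade as early, that points to density. I'll add a box of spread slides closed early and a box of undisturbed drops on the old shelf, logging humidity inside each. Day 3 should show which factor matters. If everything dies early, I'll compare fresh saline and another tube lot.

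If spreading explains it, both curves go in the report, labelled by deposition method and PFU per wetted mm², with detection limits. Until then, the spring curve remains unreplicated. I'll also photograph the deposits beside a scale and start earlier, so the drops can dry untouched before lunch.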